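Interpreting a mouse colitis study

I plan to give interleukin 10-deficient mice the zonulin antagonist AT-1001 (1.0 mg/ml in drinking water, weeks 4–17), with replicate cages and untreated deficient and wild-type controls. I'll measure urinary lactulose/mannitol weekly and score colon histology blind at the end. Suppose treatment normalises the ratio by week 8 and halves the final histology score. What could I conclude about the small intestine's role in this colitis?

Your inference depends on where the drug acts and where the sugars report from. Lactulose and mannitol are largely fermented once they reach the caecum and colon, so their urinary ratio mainly reflects small intestinal permeability. Normalisation by week 8, when colitis in these mice is usually still early, also makes it unlikely that the ratio improved merely because the colon recovered.

The main alternative is that swallowed AT-1001 protects the colon directly, with small intestinal tightening as a bystander. For that to explain a halved score, enough intact drug would have to reach the colon and find a responsive pathway there. Your dose is generous, roughly 3 to 5 mg per mouse daily, so some arrival cannot be excluded. However, this is a poorly absorbed octapeptide exposed to peptidases along the whole small intestine and then to caecal bacteria, and the zonulin response is characteristically a small intestinal one. Both conditions therefore count against a large direct effect. Measuring colonic permeability in Ussing chambers in a few mice soon after starting treatment would strengthen the argument. A tighter colon at week 17 would say little, because reduced inflammation would produce that anyway.

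Cage differences in microbiota can also shift this colitis by as much as your effect, but replicate cages address that, provided litters are spread across treatments.

You could reasonably conclude that increased small intestinal permeability contributes to the severity of colitis in interleukin 10-deficient mice, and that correcting it early attenuates later disease downstream. This is good interventional evidence, although the site of action is inferred. It would not show that the leak is sufficient or necessary for colitis, or whether the link is immune priming or altered luminal contents. Nor does a halved score mean that the small intestine causes half the disease, since histology scores are not proportional measures.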